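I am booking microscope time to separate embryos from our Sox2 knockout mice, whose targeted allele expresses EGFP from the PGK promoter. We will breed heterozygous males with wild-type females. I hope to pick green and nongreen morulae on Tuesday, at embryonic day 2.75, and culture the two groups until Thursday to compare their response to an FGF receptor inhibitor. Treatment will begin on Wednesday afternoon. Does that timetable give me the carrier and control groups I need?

Move the sort to Wednesday, when the embryos are early blastocysts at about day 3.75, just before you add the inhibitor. In mouse embryos, paternally inherited PGK-EGFP at Sox2 is weak until the blastocyst stage. Tuesday's nongreen group would therefore risk including carriers, which would shrink any apparent difference in drug response.

Early blastocyst sorting is workable, though I cannot tell you how often it overlooks a carrier. Before relying on it, run one untreated pilot from the same cross. Keep the embryos in separate drops and image them at fixed settings on day 3.75 and again as late blastocysts. Write down bright or dark for each, and only then genotype it by PCR.

During the main experiment, expect about half to be green. If you repeatedly get fewer, genotype the nongreen group.

If Wednesday's pilot calls match the genotypes, sort on Wednesday. If they match only later, keep Wednesday's treatment, culture the embryos individually, and assign them to groups by PCR at the end.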